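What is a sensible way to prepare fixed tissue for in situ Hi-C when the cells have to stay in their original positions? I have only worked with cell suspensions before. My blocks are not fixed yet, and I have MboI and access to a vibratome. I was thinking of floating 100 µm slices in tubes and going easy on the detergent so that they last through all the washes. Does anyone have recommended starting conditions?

Go ten times thinner, to 8–10 µm. Thick slices handle nicely, but MboI digests them poorly even with both faces exposed. Let the fixative hold things together: after 4 h in 1% paraformaldehyde at 17°C, thin liver sections tolerate an hour of 1.2% SDS at 65°C, so you need not spare the detergent. Evidence for the exact limit is confined to mouse liver. Try several thicknesses of your tissue and look for a downward DNA shift on a gel. Use MboI for this, because micrococcal nuclease also digests overly thick slices.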